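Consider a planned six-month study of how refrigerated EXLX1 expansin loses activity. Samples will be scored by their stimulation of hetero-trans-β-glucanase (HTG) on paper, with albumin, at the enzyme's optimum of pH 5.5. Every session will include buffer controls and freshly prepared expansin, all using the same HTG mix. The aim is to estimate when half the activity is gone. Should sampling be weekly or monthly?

Drift in the HTG is the familiar fear, but same-session references allow for it. More serious is that a decline in assistance will be tracked at a setting justified only by the unassisted rate. Such a setting may leave little difference to follow, however often it is sampled. Here even fresh expansin would sit near the buffer control, so six months' work would give no usable decay curve.

EXLX1's effect on HTG has an unexplained trough at pH 5.5. It is strongest at 4.5 and moderate at 6 and 6.8. Before fixing dates, compare fresh expansin with buffer in triplicate at all four, subtract inactive-HTG blanks, and select the largest reproducible ratio, expected at 4.5. Keep 0.33 mg/ml albumin throughout, so that inactive protein does not imitate surviving activity.

This assay still needs validating for stability work, so check that it resolves full from half doses. Then sample weekly at first, reading against a fresh dose curve, and move to monthly if the decline is slow.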